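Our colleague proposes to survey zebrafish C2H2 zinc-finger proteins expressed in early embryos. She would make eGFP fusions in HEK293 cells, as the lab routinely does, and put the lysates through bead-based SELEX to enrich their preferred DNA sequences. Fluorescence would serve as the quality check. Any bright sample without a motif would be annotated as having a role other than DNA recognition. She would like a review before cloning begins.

The annotation rule should go. With human C2H2 arrays in bead SELEX, HEK293 lysate produces a motif in fewer than a fifth of cases, while wheat germ extract does so in about half, and failures are often just as fluorescent. Whether zebrafish arrays follow suit is unsettled. If they do, she would misclassify many DNA-binding proteins.

She should first choose roughly a dozen C2H2 proteins with known motifs, from zebrafish where possible, and make each in lysate and wheat germ. Both sets belong on one plate, in duplicate, with matching eGFP fusions, beads and washes and an eGFP-only control. If neither works, she should examine capture, washes and library.

"Does anyone know why the human ones do better in a plant extract?" she asks.

The mechanism has not been pinned down. The expression system is the leading suspect, but differing constructs, beads or washes could explain the gap. Her plate holds those constant. She should adopt wheat germ if it recovers clearly more known motifs, otherwise retain lysate, and label blanks unresolved.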